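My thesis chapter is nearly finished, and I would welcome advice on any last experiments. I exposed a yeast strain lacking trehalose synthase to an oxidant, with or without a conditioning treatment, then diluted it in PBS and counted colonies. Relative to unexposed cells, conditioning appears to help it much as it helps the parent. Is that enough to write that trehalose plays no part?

Hold that sentence until you have checked your diluent. Trehalose-deficient yeast can die in PBS, probably osmotically. If conditioning or injury changes that loss, normalization can leave a false benefit.

The evidence is narrow, so test your own strains under each treatment. Plate after 20 minutes in PBS, growth medium or 1 M sorbitol, and divide by the medium counts. Provided sorbitol preserves viability, rerun both strains using it throughout sample handling, with matched prototrophs and a gentler oxidant dose for the mutant. Its apparent protection may vanish or even reverse.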